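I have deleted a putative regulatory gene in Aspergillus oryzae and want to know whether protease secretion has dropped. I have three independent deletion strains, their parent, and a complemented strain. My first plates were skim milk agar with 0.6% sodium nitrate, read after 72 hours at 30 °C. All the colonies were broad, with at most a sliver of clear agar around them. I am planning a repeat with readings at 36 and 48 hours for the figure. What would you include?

The telling detail is that even the parent has a broad colony and hardly any rim. A. oryzae can grow over agar as fast as its proteases clear it, making quite different secretors look alike. At 36 or 48 hours there may be too little enzyme to see. Give the halo time to develop around a stationary colony instead: refrigeration essentially arrests the fungus, while proteolysis continues slowly.

1. Prepare equally deep milk plates with the same nitrogen source for all five strains. Drop the nitrate, because it can erase a weak producer's halo.
2. Place roughly 1,000 conidia at the center of each plate, with replicates, and keep some plates uninoculated.
3. Grow for 3 days at 30 °C. Trace the colony margins on the dishes and take photographs.
4. Transfer everything to 4 °C for 7 days, wrapped to retain moisture. This change matters most.
5. On day 10, measure across the colony (C) and across the outer boundary of clearing (H). Give both values alongside the halo width, (H − C)/2.
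6. For any parallel casein plates, flood with 0.4 M trichloroacetic acid immediately before measuring. It precipitates the remaining protein and finishes the assay.

Treat the first round as a pilot and photograph it during refrigeration. The margins should match your tracings, a known producer should develop an external halo, and uninoculated agar should remain opaque. If the colonies leave too little room, cut the warm period for every strain alike.

Evidence for this schedule is thin. It can reveal a severalfold loss, but its ability to resolve modest changes is untested, so similar halos would not rule out a phenotype. Nor would an absent halo prove complete loss. Support the figure with supernatant activity at the pH and temperature you care about, and test koji separately if your claim extends to it.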